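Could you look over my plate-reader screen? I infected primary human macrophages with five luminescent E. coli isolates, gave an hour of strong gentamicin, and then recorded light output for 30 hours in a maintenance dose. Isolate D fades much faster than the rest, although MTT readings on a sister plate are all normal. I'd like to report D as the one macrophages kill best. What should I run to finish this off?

Your maintenance gentamicin was present for all 30 hours, so a bacterium that exits alive eventually goes dark, just like one killed inside. MTT can miss a minority of dying macrophages ejecting their contents.

Measure that exit in parallel wells:

1. Wash, lyse and plate after the strong dose to get L0.
2. Two hours before each of several harvests, wash twice and add antibiotic-free medium. Plate the last wash to check for carryover.
3. Collect and plate the whole supernatant (S), then the same well's lysate (L).

Division during those hours would inflate S. For all five isolates, incubate macrophage-free supernatant and plate it at intervals, shortening the window if counts rise. Your reader's optical density mode can miss the first divisions of so few bacteria.

Rank by L/L0 and show the release fraction, S/(S+L), beside it. If D releases little throughout, its fading is consistent with killing. If it releases much more than the others, you cannot call it the best killed from this screen.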